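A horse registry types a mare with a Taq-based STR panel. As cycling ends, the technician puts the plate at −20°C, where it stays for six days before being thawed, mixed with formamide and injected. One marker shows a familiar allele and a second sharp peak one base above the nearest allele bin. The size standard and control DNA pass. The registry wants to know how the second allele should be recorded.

The usual approach is to read peak size as allele length. Its flaw is that the instrument measures the fragment as it exists at injection, including anything added during storage. Whether that matters follows from how the fragment is made.

1. Copying produces a strand of length L. Taq normally adds one untemplated A, so the bins expect N = L + 1. Untailed strands appear at N−1.

2. In untreated product, surviving Taq can add another base, even under refrigeration. This gives L + 2, or N+1. Generous enzyme, long final extensions and primer tails that encourage adenylation can all favor it, although susceptibility depends on the assay.

3. Every strand gained at N+1 is lost from N. Taking peak height H as proportional to amount, the converted fraction is therefore f = H(N+1)/[H(N) + H(N+1)].

4. As f approaches one, only the longer peak remains, and it resembles a real microvariant. Denaturing cannot remove the base. Product stored with active enzyme must therefore be compared with a fresh run.

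5. Conversion during storage requires time in conditions where Taq can work. Prompt freezing, three volumes of formamide, or about 3 mM EDTA removes that opportunity.

This plate went to −20°C as cycling ended and stayed there until it was prepared for injection. Freezing protects product over a six-day wait, so the requirement in step 5 is not met. Storage gives no reason to subtract a base or set up a stability experiment, and the ordinary reading applies.

Size both peaks against the internal standard, check the other dye channels for pull-up, and assign the familiar allele to its bin. Record the other at its measured size as an off-bin allele and probable microvariant. Then complete whatever confirmation the registry routinely requires for a new allele and enter the mare's genotype.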